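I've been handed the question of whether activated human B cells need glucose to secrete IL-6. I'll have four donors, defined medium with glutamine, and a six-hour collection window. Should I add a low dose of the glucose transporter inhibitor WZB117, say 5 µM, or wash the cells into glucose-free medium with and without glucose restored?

The drug route treats one compound's effect as one pathway's contribution. Anything else it shifts is folded into the answer. BES, used to inhibit methanogens in lake water, can stimulate other methane production and so hide their share. My error would probably run the opposite way: if respiration supports secretion and also falls, I'd exaggerate the need for glucose.

In activated human CD4+ T cells, WZB117 can reduce respiration from 1 µM but needs about 100 µM to halt glycolysis, so a selective dose may not exist. The evidence is mixed, and B cells need their own check. I'll use withdrawal and add-back, and admit the drug only if a 1 to 100 µM titration shows strongly reduced acidification with oxygen consumption and viability preserved.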